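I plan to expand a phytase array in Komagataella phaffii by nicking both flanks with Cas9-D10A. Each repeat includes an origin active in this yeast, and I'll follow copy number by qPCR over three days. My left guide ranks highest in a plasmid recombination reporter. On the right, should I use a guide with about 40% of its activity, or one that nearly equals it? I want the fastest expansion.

People usually worry first about replication within the amplified unit, but your repeats already have a working origin. What I'd examine is the assumption that two inputs, each good alone, are best combined at full strength. Yield often has a hump, and beyond it extra input reduces the return. Chemists meet this when tagging ketones in natural organic matter: flooding the sample with reagent labels it about as poorly as skimping does. Why remains unknown.

Your dose is the nicking at the two ends, and your yield is new repeats. Adding up reporter activities could therefore make you favour the slower pair.

I'd start with the 40% guide. In Saccharomyces, a strong nick with a moderate partner can give two to three times the sum of their solo rates, whereas two strong nicks can give less than the sum, or nothing. Simultaneous breaks may be responsible. The evidence covers few pairs, so treat it as a suspicion in your species.

To settle it, measure each guide alone on the finished array, because position can change its strength. Run both pairs and a no-guide control alongside, with three cultures each. Add a weak partner if you have one, since those can help surprisingly well. Divide copies gained by generations, and take the highest rate.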